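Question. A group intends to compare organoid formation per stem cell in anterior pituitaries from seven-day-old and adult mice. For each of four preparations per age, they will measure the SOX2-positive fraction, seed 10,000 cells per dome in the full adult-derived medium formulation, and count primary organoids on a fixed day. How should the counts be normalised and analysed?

Model answer. Unequal stem-cell abundance is the familiar confounder, but the SOX2 measurements allow for it.

What they cannot allow for is testing different populations in an environment optimised for one. Performance then mixes ability with fit to that environment. Similarly, a standard buffer exaggerates a modified polysaccharide's weak binding to a lectin, since extra calcium improves its signal but not the native polymer's.

Neonatal cells are the disadvantaged party here. Dividing their depressed counts by their larger stem-cell fraction could even make them appear inferior.

Since the full adult medium suppresses neonatal organoid formation, a sound analysis needs additional cultures. Grow part of every preparation with only RSPO1, EGF, SB202190 and cholera toxin added to the supplemented base. This lifts neonatal yield substantially, with no detectable effect on adults. Report both organoids per cell seeded and organoids ÷ (cells seeded × SOX2-positive fraction). Fit age, medium and their interaction, accounting for shared preparations, and treat the age contrast in reduced medium as primary.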